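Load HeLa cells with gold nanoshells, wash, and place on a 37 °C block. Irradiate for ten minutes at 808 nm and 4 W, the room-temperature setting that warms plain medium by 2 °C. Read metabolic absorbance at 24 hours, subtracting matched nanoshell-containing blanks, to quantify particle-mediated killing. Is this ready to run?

Gold can distort absorbance readings, but your blanks cover that. However, the power comes from a colder procedure. Prewarmed cells sit closer to injury, and bulk temperature may conceal hotter spots. On your block, the beam itself might kill, inflating the nanoshells' apparent effect.

Mouse tumour cells can tolerate three- to fivefold less power at 37 °C, probably through such heating, even when thermal dose based on a 2 °C rise predicts safety. HeLa may differ, but presume 4 W harmful until you have done the following.

1. Expose particle-free cells on the block to 0, 0.4, 0.8, 1.2, 1.6 and 2 W, keeping the final plate, volume and duration.
2. Compare next-day metabolism and cell counts with equally warmed, unirradiated wells.
3. Adopt a power below the first decline, with at least 90% viability in three runs.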